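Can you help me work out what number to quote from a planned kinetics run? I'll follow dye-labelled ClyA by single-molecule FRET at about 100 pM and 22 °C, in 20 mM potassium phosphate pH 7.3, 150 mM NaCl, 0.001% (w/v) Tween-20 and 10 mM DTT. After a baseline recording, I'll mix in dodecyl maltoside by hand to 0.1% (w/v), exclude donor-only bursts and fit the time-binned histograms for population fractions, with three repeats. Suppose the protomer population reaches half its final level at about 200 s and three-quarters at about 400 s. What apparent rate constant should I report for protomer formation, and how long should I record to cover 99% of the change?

Let's start with how much of the change remains. We have one half left at 200 s and one quarter at 400 s, so successive halvings take the same time. That is what we expect from a single exponential, and a substantial lag or slow second phase would generally make those intervals unequal. We can write the fraction completed as 1 − exp(−kt), with k equal to ln 2 divided by 200 s.

Now we ask whether mixing could be setting that pace. Dodecyl maltoside at 0.1% is about 2 mM, roughly ten times its critical micelle concentration, so micelles vastly outnumber the protein and will not be depleted. Hand mixing takes perhaps tens of seconds, which costs us the earliest points but cannot explain the second 200 s halving. We just need to count time from detergent addition.

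Could assembly be contributing? At 100 pM, association would need a coefficient of roughly 3 × 10⁷ per molar per second to compete on this timescale. Ordinary protein association, at roughly 10⁵ to 10⁶, would take hours or longer, so we are most likely watching individual subunits convert. They may exchange with an intermediate along the way, which is why we call the constant apparent and do not assign it to one elementary step.

So we report an apparent rate constant of about 3.5 × 10⁻³ s⁻¹, or 0.21 per minute, corresponding to a time constant of about 290 s. Reaching 99% takes ln 100 divided by k, which is about 1,330 s, or 22 minutes after mixing. Recording for 25 to 30 minutes will cover that and help define the plateau for the fit.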